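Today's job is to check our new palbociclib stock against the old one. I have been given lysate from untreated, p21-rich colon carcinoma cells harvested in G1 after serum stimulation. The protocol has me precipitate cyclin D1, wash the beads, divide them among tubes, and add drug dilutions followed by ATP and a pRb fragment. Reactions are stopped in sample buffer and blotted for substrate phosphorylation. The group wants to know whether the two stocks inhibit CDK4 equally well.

My first question is when the kinase meets the drug. If living cells are treated and the complexes are washed afterward, a cyclin D1 precipitate can stay fully active despite good inhibition in the cell. The reversible inhibitor should be lost in the washes, and treatment apparently leaves the active CDK4 p21-free. In that design, the decrease shows in p21 precipitates, and I would judge the dose from cellular phospho-pRb.

Here the cells were never treated. Every tube starts with the same complexes, and the drug goes in after the last wash and stays through the reaction. There is no washout and no cellular rearrangement to differ between samples. I can use the ordinary inhibition curve.

1. I will prepare one pooled cyclin D1 precipitate and keep it well mixed while dispensing equal portions. A nonspecific IgG precipitate will give the background.
2. I will run a short vehicle time course to find a reaction time within the linear range.
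3. I will make matching, replicated dilution series from both stocks, with the same final solvent concentration in every tube, including the vehicle controls.
4. I will preincubate all tubes for the same time and start them with one ATP and substrate mix. ATP must be constant because palbociclib competes with it.
5. After stopping the reactions, I will blot for phosphorylated substrate and CDK4, using unsaturated exposures.
6. I will subtract background, divide by recovered CDK4, and calculate percent activity as 100 times the drug value divided by the vehicle value.
7. I will fit both curves and compare their half-maximal concentrations across independent dilution series.

If the curves agree within assay variation, the new stock passes. If it reproducibly needs more drug for the same inhibition, I will report it as less potent and check its concentration and solubility.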